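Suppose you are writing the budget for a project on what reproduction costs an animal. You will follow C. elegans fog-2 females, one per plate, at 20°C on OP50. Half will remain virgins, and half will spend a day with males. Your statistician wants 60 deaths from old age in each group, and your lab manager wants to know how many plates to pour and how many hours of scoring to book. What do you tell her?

Each recorded lifespan comes from a worm that escaped every other fate. Over half of virgins can rupture through the vulva, while hardly any dry out on the wall. Mating nearly abolishes rupture, but one day supplies enough sperm for reproduction to outlast egg-laying ability, so about half succumb to internal hatching. Ordinary hermaphrodite allowances would leave you badly short. Divide 60 by a retention of 0.40–0.45, and budget for 135–150 worms per group. Laboratories report mixed results, so check these fractions in a pilot followed until death.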